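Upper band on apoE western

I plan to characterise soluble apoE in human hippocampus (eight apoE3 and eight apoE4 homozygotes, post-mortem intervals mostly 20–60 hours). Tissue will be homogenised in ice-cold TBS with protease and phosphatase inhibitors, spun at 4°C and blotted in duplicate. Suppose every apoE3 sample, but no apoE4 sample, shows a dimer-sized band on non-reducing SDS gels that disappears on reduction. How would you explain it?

Let's draw the two proteins first. ApoE3 has a single cysteine at position 112, whereas apoE4 has arginine there and no cysteine at all. ApoE3 can therefore make one intermolecular disulphide, and apoE4 cannot. A band that survives SDS, disappears on reduction and tracks that cysteine in all sixteen brains is just what we would predict. An unrelated cross-reacting protein would have no reason to follow genotype.

Now we should ask when the bond formed. Twenty to sixty hours is a long delay, and thiols can oxidise after death or during extraction. The apoE4 samples cannot control for that, because they couldn't form the bond at any stage. For this to overturn our reading, though, essentially all the dimer would have to arise after death. Much soluble apoE is secreted and sits on lipoprotein particles in an environment that already permits disulphide formation, and apoE3 dimers occur in fresh plasma and cerebrospinal fluid. Tissue after death soon becomes oxygen-poor, and our extract is cold and full of competing thiols, neither of which favours wholesale, selective pairing. So delay and handling could change the proportion, but they are unlikely to be the sole source. If we want to quantify it, we can homogenise with N-ethylmaleimide to block oxidation during extraction, and check the dimer fraction against post-mortem interval.

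We also need to consider the partner, since apoE3 can bond to apoA-II. That heterodimer runs near 43 kDa, however, well below a dimer-sized band. The homodimer has a mass of about 68 kDa but often migrates more slowly, near 90–100 kDa.

We would explain the band as a disulphide-linked apoE3 homodimer, joined through cysteine 112 and absent from apoE4 because that residue is missing. It very probably exists in living hippocampus, although the blot need not reproduce its exact abundance in life.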